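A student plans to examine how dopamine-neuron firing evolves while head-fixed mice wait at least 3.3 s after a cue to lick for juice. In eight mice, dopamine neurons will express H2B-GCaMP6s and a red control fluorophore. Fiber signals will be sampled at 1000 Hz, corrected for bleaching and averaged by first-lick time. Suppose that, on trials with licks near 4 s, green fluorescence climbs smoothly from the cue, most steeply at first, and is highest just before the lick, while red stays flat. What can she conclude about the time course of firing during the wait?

The flat red channel argues against movement or a gross optical artefact, so the green rise probably reflects calcium. The difficulty lies in converting its shape into firing. GCaMP6s is already slow, and fusion to H2B confines it to the nucleus, where calcium signals arrive and clear more slowly still. The combined response can rise over roughly a second and decay over several seconds. Sampling at 1000 Hz does not recover the lost timing.

For this to be harmless, the response would need to be much shorter than the 4 s wait, but the two are comparable. A step to a constant firing rate at the cue would produce a smooth rise, steepest early and highest at the end, just as described. A cue burst followed by weaker sustained firing could look similar, as could a true ramp combined with a cue response. One brief burst alone is less likely, since its signal would usually peak before 4 s. Averaging can also smooth steps occurring at different times into a slope.

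She can conclude that population calcium, and probably firing, rises above baseline at some point after the cue. She cannot conclude that firing ramps or peaks just before the lick, and an early, sustained increase is the simplest explanation. Distinguishing these patterns requires single-trial recordings with a fast cytosolic sensor such as jGCaMP8f or, better, spikes from identified dopamine neurons.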